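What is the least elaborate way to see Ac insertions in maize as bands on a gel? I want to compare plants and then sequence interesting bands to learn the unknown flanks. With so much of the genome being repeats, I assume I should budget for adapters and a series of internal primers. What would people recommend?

You can save that money and bench time. Two PCR rounds give real Ac junctions as distinct bands, and background from the repeats does not overwhelm them.

You need an Ac primer facing outward that anneals at 72°C, with a 19-base tail added at the 5' end. Its partner is a "walker" made of that tail, ten degenerate bases and a six-base palindrome, in that order. Try a few walkers in separate tubes.

Round one takes 30–40 ng DNA, 0.2 µM Ac primer and 0.3–0.5 µM walker. Do roughly 20 linear cycles with 72°C annealing, then let the walker in with one to three cycles at 55–65°C. Round two takes a 20- to 30-fold dilution and 0.4 µM tail primer, for 23–29 cycles annealing and extending at 70–72°C.

The bands won't necessarily cover every insertion. With new primers or DNA, also run each first-round primer by itself and reamplify those tubes. If they show no more than faint smears, clone and sequence a few bands from the pair, verify that Ac extends past your primer into a flank, and start comparing plants.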